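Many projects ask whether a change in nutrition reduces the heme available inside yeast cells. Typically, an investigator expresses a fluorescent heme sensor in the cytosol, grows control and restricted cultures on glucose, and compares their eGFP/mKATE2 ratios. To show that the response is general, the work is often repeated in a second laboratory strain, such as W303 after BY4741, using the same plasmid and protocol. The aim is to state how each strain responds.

Choose the sensor separately for each background. The customary preference for HS1-M7A arose in S288C derivatives such as BY4741, where a transposon partly disables HAP1. There, M7A is about 20-50% occupied and high-affinity HS1 is full. W303 has functional Hap1 and far less free heme, although it is not heme-deficient. M7A is usually nearly empty in these cells, whereas HS1 is about 70% occupied. Using M7A throughout can therefore make W303 appear unresponsive merely because its reading cannot fall.

Begin by establishing each strain's HAP1 genotype. Where it is functional, assign HS1 to expected decreases and M7A to substantial increases. Where it is defective, assign M7A to moderate changes in either direction.

Next, calibrate each sensor in each strain. Deplete cells of heme to obtain R_empty, and saturate permeabilized cells with hemin to obtain R_full. A measured ratio R corresponds to an occupancy of (R − R_empty)/(R_full − R_empty).

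Before committing, measure both sensors in untreated cells and retain the one whose available range stands furthest above replicate noise. This matters because the W303 figures have little replication behind them, and the recommendation of HS1 is reasoned from resting occupancy. M7A occasionally reaches about 40% even with functional Hap1. The figures describe log-phase growth on glucose, so repeat the pilot for other conditions.

Interpret a few percent on M7A as normal in a Hap1-functional strain once HS1 is shown to be well loaded. If occupancy is higher than expected, check catalase activity, because peroxide mobilizes heme.

Then compare restricted and control cultures within each strain. Report occupancy and name the sensor, since converting to concentration depends on assumed affinity and oxidation state. Determine total heme independently: Hap1-defective cells hold about a quarter less despite their larger free pool. Compare rates only between matching HAP1 genotypes, because loss of Hap1 slows the arrival of new heme.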